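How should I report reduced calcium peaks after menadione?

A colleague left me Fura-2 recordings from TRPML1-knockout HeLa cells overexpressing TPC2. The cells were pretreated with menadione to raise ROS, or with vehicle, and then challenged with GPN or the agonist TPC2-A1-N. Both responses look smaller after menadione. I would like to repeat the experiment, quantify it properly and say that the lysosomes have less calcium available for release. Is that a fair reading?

Best answer: The usual reading is that a smaller store gives a smaller agonist peak, and its weakness is that it assumes gating stays constant. That matters when sustained ROS act on mammalian TRPML1. The channel becomes tonically active, so GPN responses can shrink while ML-SA1 responses grow, even with overexpression.

Your cells lack TRPML1, however, and you are stimulating TPC2, which oxidants do not activate. The ordinary interpretation is appropriate, and you can proceed in the standard way.

1. Prepare sister coverslips with matched dye loading and pretreatment times. Choose an agonist concentration below saturation from a titration in vehicle cells.
2. Record in Ca²⁺-free solution with 1 mM EGTA to exclude influx. Keep the time in that solution consistent, and use only one probe per coverslip so that one challenge cannot drain the store for the next.
3. Subtract the resting signal from each peak. For each probe, divide the menadione value by the same day's vehicle value, then summarize across independent preparations.
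4. Compare the two ratios. If both are below one, depletion is the straightforward explanation. If only the agonist ratio stays low on repetition, look for inhibited or fewer channels.
5. Check lysosomal pH and whether adding menadione acutely disturbs the signal. Unchanged LysoTracker staining will not exclude a small pH shift.

You can then write that the reduced responses are consistent with less releasable lysosomal calcium. Keep that qualified wording, because you have not measured the lumen directly and GPN can draw on the ER as well. You do not need controls for TRPML1 sensitization. If you later want to make a claim about TPC2 activity itself, use whole-endolysosome patch clamp, where the pipette sets the luminal solution.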